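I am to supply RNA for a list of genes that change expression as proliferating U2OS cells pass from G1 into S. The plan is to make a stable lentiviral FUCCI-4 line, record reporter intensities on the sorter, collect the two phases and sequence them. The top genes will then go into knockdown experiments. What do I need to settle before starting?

My gene list depends most on what lands in the G1 tube. I would be tempted to take the cells brightest for both Cdt1 and SLBP as the clearest G1 examples. In U2OS, though, those cells have low Ki67 and high p21, markers of quiescence or senescence, and some stay arrested for days. Including them could send us off knocking down arrest genes that we had mistaken for ordinary G1 genes.

The construct needs a decision too. H1-Maroon1 may slow growth in stable U2OS lines, and I can separate the phases with Cdt1, SLBP and Geminin alone. Before packaging, I will cut the mTurquoise2-SLBP plasmid with EcoRI, gel-purify and religate the backbone, and sequence the junction. I will count the selected line alongside parental cells for three to four days, revisiting viral dose, selection and the remaining reporters if it falls behind.

I will sort at least 48 hours after splitting. My G1 RNA will come from cells with low Geminin, low Cdt1 and moderate SLBP, and the double-bright cells will go to waste.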